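Rankings mislead when an unrelated trait can earn points. We show new users two examples.

One MRI index estimates water movement along brain vessels. Nerve fibres crossing in that direction add to the signal, so a region with more crossings appears to have freer movement. Analysts are advised to report values with and without those regions.

In neural recordings, scores meant to find excitatory connections also reward one cell's firing for predicting another's silence. Unconnected pairs can then outrank connected ones unless negative relationships are removed. In both cases, a high number has two possible sources.

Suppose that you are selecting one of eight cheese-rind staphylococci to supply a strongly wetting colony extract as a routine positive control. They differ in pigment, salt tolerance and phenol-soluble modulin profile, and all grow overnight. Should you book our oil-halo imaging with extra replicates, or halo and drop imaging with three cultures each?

These candidates differ in chemistry, and a distance-based score favours whatever moves readily, however often you repeat it. Mobility adds to a halo as crossing fibres and negative relationships add to those scores, so you could adopt a weak extract as your control. Here, though, there is nothing to filter out afterwards, and you need another measurement.

Book both. A smaller halo can accompany the strongest extract, apparently because poorly soluble modulins are retained at the colony. Bring duplicate plates, one for misting. Suspend each unsprayed colony in 500 µL of water, and image 20 µL on Parafilm after one minute, with water and 1% SDS. Select the isolate whose drops are consistently widest.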